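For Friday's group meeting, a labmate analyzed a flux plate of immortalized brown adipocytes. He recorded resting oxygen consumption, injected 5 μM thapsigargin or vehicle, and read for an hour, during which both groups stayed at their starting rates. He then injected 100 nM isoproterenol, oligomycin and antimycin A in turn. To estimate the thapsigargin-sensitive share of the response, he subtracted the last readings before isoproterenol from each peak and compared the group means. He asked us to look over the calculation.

An agonist increment is the difference between two rates, so it shrinks when the starting rate rises just as it does when the peak falls. This causes trouble when thapsigargin raises resting respiration, because subtracting the post-drug level then counts that rise as inhibition. On this plate, respiration was recorded before the drug and stayed there throughout the following hour. The two possible baselines are the same, and his calculation is right as it stands.

He can finish in the ordinary way.

1. Plot the complete traces for both groups, with the injections marked, so that the audience can see where each value comes from.
2. For each well, keep the average of the last readings before isoproterenol as the baseline, and subtract it from the peak.
3. Average these increments within the thapsigargin group and within the vehicle group.
4. Calculate the sensitive fraction as 1 − (mean thapsigargin increment / mean vehicle increment).
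5. Use the fall after oligomycin to judge whether the response is ATP-linked, and the rate after antimycin A to identify nonmitochondrial oxygen consumption.
6. Repeat with independent cultures, and report the variation between them.

If the treated increment is smaller, stimulated respiration really has fallen, and SERCA dependence is plausible once he has excluded toxicity. SERCA2 knockdown or calcium chelation with 20 μM BAPTA-AM would provide an independent test.

If the increments match, he should report that dependence was not shown. Compensation or a respiratory ceiling could conceal a contribution, and any albumin in the medium may bind the drug. FCCP in parallel wells would show whether the cells have respiratory headroom.

For Friday, he can present the number he already has, labeled as coming from one plate.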